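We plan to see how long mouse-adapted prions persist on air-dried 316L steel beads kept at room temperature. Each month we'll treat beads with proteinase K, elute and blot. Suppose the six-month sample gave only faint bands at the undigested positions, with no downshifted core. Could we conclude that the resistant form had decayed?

That inference makes one customary feature compulsory, which erases any real cases without it. Genome analysts likewise undercount DNA carried along by mobile elements when they impose a minimum length, because some true segments are tiny.

Your compulsory feature is the 6–8 kDa drop, and insisting on it would understate persistence. Resistant prion protein digested on steel can give weaker, unshifted bands even without storage. Shielding by the surface is a possible, unproven reason.

So no. Include a day-zero sample, and store uninfected beads alongside. At each date, run both bead types with and without enzyme, and confirm that infected free homogenate shifts. If uninfected beads start with a clear signal and lose it, count those faint bands on infected beads as surviving resistant protein.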